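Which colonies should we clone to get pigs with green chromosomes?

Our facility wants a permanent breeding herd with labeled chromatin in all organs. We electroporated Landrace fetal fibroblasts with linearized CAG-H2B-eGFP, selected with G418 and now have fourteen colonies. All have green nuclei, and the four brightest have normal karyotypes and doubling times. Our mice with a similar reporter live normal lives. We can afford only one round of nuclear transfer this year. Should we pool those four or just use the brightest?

I would rebuild the cells before paying for cloning. Pigs with randomly integrated CAG-H2B-eGFP can be born normal and then develop hind limb lameness, tremor and ataxia at three to five months, severe enough to require euthanasia. The disease involves axonal degeneration and can affect offspring too. Neither good fibroblasts nor healthy mice rule it out.

Too much histone fusion is the probable cause, so let an endogenous gene set the level. The design below gives roughly half the brightness, which is plenty for live chromosome imaging, and supports healthy breeding animals.

1. Cut the beta-actin (ACTB) 3′ untranslated region with Cas9, leaving the coding sequence, stop codon and native polyadenylation signal intact.
2. Supply a circular donor with an encephalomyocarditis virus internal ribosome entry site (IRES) followed by porcine H2B-eGFP, between homology arms of about 1 kb each. Include no promoter, extra polyadenylation signal, drug marker or intact guide target. One transcript then yields actin and reporter as separate proteins.
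3. Sort green fibroblasts about four days after transfection, expecting around 2%, and raise single-cell colonies.
4. Using primers outside the arms, verify both junctions and a surviving wild-type allele. Clone from heterozygous colonies with even nuclear signal, without favoring the brightest.
5. Watch gait in founders and offspring well past five months before enlarging the herd. Examine brain, spinal cord and muscle from any affected pig. Mate carriers to wild types, which gives about half carriers, since homozygotes are untested.
6. Compare GFP with DAPI in frozen sections of every tissue you need. Paraffin processing destroys the fluorescence, so use anti-GFP antibody on those sections.

The dose explanation is unproven, as integration method and other construct features could contribute, and no safe threshold is known. That is why step 5 matters. Moving CAG to ROSA26 is untested and would not protect against the protein itself.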